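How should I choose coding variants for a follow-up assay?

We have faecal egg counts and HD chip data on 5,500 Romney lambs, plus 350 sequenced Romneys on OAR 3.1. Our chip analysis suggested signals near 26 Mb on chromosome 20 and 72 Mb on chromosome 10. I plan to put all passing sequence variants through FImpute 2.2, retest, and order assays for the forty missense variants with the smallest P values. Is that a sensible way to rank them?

Your two positions stand out, because both fall where imputation is unreliable. The first is in the major histocompatibility complex. The second is in a block with unusually many sequence variants and few chip markers, which can stop FImpute 2.2 from completing chromosome 10 at all. Where markers cannot separate haplotypes, P values partly reflect which variants happened to impute well. I would work in this order.

1. Count chip markers and sequence variants for each separate megabase. Using chromosome medians as your guide, since no threshold has been validated, flag marker-poor windows, above all the variant-rich ones.
2. Take 70–74 Mb of chromosome 10 out of the reference, lamb genotypes and map, then renumber. That leaves your second signal untested at sequence level. The crash is thinly documented, so try the intact chromosome too.
3. Leave 25–28 Mb of chromosome 20 in, flagged. Also watch chromosome tips and parts of 4, 7, 14 and 21. If anything else crashes, remove its worst flagged block before blaming memory.
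4. Hold out a fifth of your sequenced Romneys, reduce them to chip markers and impute them, repeating for all five groups. Plot the mean correlation with the real genotypes by megabase. Do not trust rankings where it falls below about 0.7.
5. To get estimates inside the deleted block, phase with Eagle and impute with Minimac3. This takes more computing and should finish, but expect that block to remain poor.
6. Start with a Minimac3 R² filter above 0.4, and adjust it after plotting held-out accuracy against R² bins. Expect to lose around two thirds of missense variants, possibly including the causal one, so read through the rejects.

Then reserve some of your forty assays for plausible candidates that imputed badly. Check that each assay targets a unique site, as these regions may contain duplications, and test the directly measured genotypes.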